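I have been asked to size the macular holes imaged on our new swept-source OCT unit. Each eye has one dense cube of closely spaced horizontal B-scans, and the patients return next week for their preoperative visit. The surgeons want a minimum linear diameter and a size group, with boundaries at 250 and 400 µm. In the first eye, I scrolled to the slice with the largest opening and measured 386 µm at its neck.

With slices this close, I have probably hit the center. However, they all run the same way. What I need is the waist of the hole in its widest meridian, and holes are often oval, with that meridian off-horizontal about three times in four. A newer light source does not change the geometry, so 386 µm is roughly a lower bound.

Next week I will request about 24 radial sections, centered by hand, and discard decentered sets. In the 1:1 µm view, I will pick the section where the hole is widest and measure its narrowest gap, parallel to the pigment epithelium and clear of any operculum.

Until then, my entry will read, "The dense horizontal cube gives 386 µm, which is medium as measured but possibly large." I will not add the 45 to 50 µm used for standard rasters, since a dense cube probably loses less and that allowance is not established across devices. Once I have both scans, I can average radial minus horizontal for our unit and see whether the difference depends on size.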